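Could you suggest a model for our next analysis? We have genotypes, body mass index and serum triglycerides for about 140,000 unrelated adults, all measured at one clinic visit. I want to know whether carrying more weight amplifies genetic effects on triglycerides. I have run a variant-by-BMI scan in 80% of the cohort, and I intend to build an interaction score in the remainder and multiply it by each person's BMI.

BMI is itself heritable, and triglycerides might modify its genetic effects. If so, measured BMI contains a genotype-by-triglyceride term, and your product predicts triglycerides by construction. Robust standard errors cannot remove that bias.

Run an additive BMI scan in your discovery set, and check that the resulting score, S_BMI, predicts BMI in the remainder. There, using your additive and interaction scores for triglycerides, fit:

Triglycerides ~ S_add + BMI + S_int + S_int×S_BMI + covariates.

Test the product, keeping measured BMI as a main effect. Then swap the traits and repeat everything. One-sided evidence supports that direction only if the opposite test had reasonable power.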